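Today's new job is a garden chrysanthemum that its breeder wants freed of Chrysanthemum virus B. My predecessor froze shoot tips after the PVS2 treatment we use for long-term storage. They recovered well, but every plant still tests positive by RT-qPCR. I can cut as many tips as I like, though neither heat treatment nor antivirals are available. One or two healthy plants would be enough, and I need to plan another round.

Our storage protocol was tuned to keep cells alive, and that probably includes infected ones near the meristem. This virus is related to Potato virus S, for which the useful approach is to push PVS2 far past the regrowth optimum and then freeze. Brief or moderately long exposures cost shoots while leaving that virus in place, and PVS2 alone does not remove it.

I will therefore look for the exposure at which only 3–5% of frozen tips regrow. The basis is thin even in potato, and its starting point of 135 minutes at 22°C may not suit chrysanthemum. I will lengthen exposure broadly, then use 15-minute steps near the collapse. Only organized shoots count, since many living tips never produce one.

Multiplying regrowth by the clean fraction gives y, and ln(0.05)/ln(1−y) gives the tips needed for a 95% chance of success. Guessing 4% and one quarter means roughly 300, so I will cut extra. RT-qPCR at three months, repeated on negatives after three months under glass, will show whether the approach transfers.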